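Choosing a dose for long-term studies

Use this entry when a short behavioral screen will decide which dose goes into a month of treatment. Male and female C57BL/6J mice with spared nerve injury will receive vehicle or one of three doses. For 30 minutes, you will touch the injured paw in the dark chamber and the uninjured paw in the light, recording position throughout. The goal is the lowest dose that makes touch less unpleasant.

1. Plot vehicle mice's percent time in light by sex, in five-minute bins. Males climb while females may not, so pooling could hide an effective dose.
2. Subtract each mouse's first bin from its last, because totals conceal change.
3. Require each sex's mean vehicle shift to have a confidence interval above zero. Otherwise, report its dose effects as inconclusive.
4. Include unstimulated injured controls before claiming avoidance, since exploration or habituation might shape either curve.
5. Choose the dose from drug-minus-vehicle shifts, with confidence intervals, in each qualifying sex.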